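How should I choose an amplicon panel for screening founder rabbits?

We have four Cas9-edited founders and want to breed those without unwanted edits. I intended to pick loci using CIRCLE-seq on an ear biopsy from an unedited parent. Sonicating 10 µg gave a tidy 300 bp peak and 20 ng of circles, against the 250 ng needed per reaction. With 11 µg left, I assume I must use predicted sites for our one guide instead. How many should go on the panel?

Falling back on predictions is the usual move, but it can leave real cleavage sites off your panel, and it assumes your 0.2% recovery cannot improve. Circle yield can depend strongly on fragmentation. Replacing sonication with an enzymatic digest may bring recovery to several percent, enough to build your panel from the DNA you have.

Your tidy peak shows only length. Fragments need adapters on both ends to survive, so poor ligation costs you twice. Sonication may leave ends that ligate badly, although that explanation is untested.

1. Move the DNA into EDTA-free buffer, since EDTA inhibits the fragmentation enzymes.
2. Run a short digestion time course, for example with KAPA HyperPlus, on spare rabbit DNA extracted the same way. Use the time that gives 300 bp on 3.5–4 µg of your sample.
3. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Clear incompletely ligated fragments with lambda exonuclease and exonuclease I.
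4. Apply USER enzyme and polynucleotide kinase, circularize at 5 ng/µL, and digest linear leftovers with Plasmid-Safe DNase.
5. Divide circle mass by input mass. Your guide and a no-nuclease control need 500 ng divided by that recovery, so 5% would mean 10 µg. The improvement is not well replicated, so rely on your own figure, and seek more tissue only if it demands more than you hold.
6. Prepare the remaining circles. Cleave 250 ng in 100 µL with Cas9 and guide at 90 nM each, then make the library and sequence it.
7. Check that your intended target is at or near the top and that the consensus fits the guide and PAM. Inspect odd reads, because the digest can join nearby sequences from opposite strands in a small minority of molecules.

The resulting candidates are your panel. Sequence those amplicons in all four founders and in wild-type controls, allowing for background near 0.1%, before choosing breeders.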